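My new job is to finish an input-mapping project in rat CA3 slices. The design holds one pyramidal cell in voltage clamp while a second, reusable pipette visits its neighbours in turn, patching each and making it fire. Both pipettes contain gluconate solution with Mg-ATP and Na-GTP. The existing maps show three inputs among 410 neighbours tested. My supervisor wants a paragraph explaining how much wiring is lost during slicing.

I cannot blame the blade yet. Every visit puffs ATP and GTP around the held cell, possibly silencing the inputs I am seeking, however steady the baseline looks. That could hide most of them, although the evidence is limited. I will make maps with both nucleotides omitted from both pipettes, interleaved with ordinary maps in separate, matched slices, until each arm has roughly 500 directions. Then I will compare the connected fractions, allowing for clustering by animal. A rise from about 1% towards 4% would implicate our solution. The slicing paragraph must wait.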